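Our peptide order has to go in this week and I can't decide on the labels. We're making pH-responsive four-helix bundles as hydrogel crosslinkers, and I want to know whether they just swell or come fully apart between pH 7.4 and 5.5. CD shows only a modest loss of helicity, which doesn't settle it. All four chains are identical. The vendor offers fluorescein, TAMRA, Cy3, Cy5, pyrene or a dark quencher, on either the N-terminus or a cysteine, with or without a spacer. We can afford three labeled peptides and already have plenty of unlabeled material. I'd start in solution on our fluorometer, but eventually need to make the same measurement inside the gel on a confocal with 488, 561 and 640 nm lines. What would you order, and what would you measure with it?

I'd order N-terminal Cy3, N-terminal Cy5, and Cy5 on a C-terminal cysteine, each with a short spacer, and measure FRET between chains. Both dyes are insensitive to pH over your range and suit your 561 and 640 nm lines. The second Cy5 position covers antiparallel packing and helps distinguish a frayed end from separation.

Swelling should leave some FRET that survives dilution, whereas dissociation should depend on concentration and end at the level of unassociated dyes.

- Mix Cy3, Cy5 and unlabeled chains at about 1:4:15 under denaturing conditions, then refold. This gives about half the donors an acceptor while limiting dye stacking. Try each Cy5 peptide, and check by CD that labeling preserves stability.
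- Excite at 520 nm and scan 550 to 750 nm from pH 7.4 to 5.5, then reverse the pH. Divide sensitized Cy5 emission by directly excited Cy5 emission, using single-label controls to correct for crosstalk and a denatured sample for zero FRET.
- Repeat at both pH extremes from about 0.1 to 10 µM total peptide in low-binding tubes.
- Add a tenfold excess of unlabeled peptide. FRET that persists means the bundles stay together. Its loss shows exchange, which can also occur in mostly intact bundles.

In the gel, dope in a little preassembled labeled bundle, collect donor, FRET and acceptor channels, and confirm by bleaching Cy5 and watching Cy3 brighten. Exchange with unlabeled bundles can erase FRET, so follow a pH 7.4 gel for the same duration. Tethering also raises local concentration, so bundles that separate in solution may hold in the gel.

TAMRA self-quenching is a cheaper, single-peptide alternative for solution work, but is hard to interpret when gel swelling also changes brightness. Even in solution, a loosening bundle may quench more, because short-tethered dyes gain the freedom to stack. If you use it, calibrate against folded and denatured samples, and judge separation by anisotropy, which rises as energy transfer between the dyes (homo-FRET) falls. Check that against sparsely labeled bundles and lifetimes, since mobility and quenching also affect anisotropy.

Skip fluorescein, which dims at pH 5.5, and pyrene, which needs UV excitation.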